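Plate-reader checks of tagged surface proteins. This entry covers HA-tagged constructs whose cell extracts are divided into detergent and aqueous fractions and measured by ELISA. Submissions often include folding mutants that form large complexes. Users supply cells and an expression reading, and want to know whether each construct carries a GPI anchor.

1. Denature Triton X-114 lysate in 3 M guanidine for 45 minutes before fractionating, because anchored aggregates can otherwise read as aqueous.
2. Dilute to about 0.5 M, warm to 37°C, spin, and discard the aqueous layer, because that much guanidine can still block the phospholipase PIPLC.
3. Dilute the detergent layer twelvefold to permit cleavage.
4. Incubate with and without PIPLC and refractionate, since only enzyme-dependent loss from detergent indicates anchoring.
5. Include a known anchored protein and check antibody binding after denaturation, because this readout needs its own validation.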